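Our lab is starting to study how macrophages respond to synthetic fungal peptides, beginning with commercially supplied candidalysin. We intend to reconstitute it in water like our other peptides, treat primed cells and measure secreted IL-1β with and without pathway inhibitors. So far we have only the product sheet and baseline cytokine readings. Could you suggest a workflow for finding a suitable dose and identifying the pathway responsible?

Your most important decision is the first liquid to touch the powder. Water leaves candidalysin largely suspended as microparticles, hiding activity and potentially creating an NLRP3 signal through engulfment. Heating and mixing won't reliably fix that.

Use neat DMSO, making 1 mM by adding 302 µL per mg of net peptide. Dilute in DMSO to 100 times each intended dose, then 1:50 in serum-free medium, and combine 50 µL with the 50 µL in each well. Controls need the same 1% DMSO, which your cells must tolerate.

Pilot 0.1–10 µM for three hours, reading LDH alongside IL-1β. Expect the useful, rising range to lie around 1 µM and below.

Before assigning a pathway, look for microparticles at 200×. Also spin 100 µL of stock at 100 × g for five minutes, remove the upper 80 µL and restore the remainder to 100 µL with the same solvent. Assay equal volumes against unspun stock. Activity that shifts into the bottom fraction is particle-associated.

Finally, pretreat for an hour with 2 µM MCC950, include nigericin, and confirm 17-kDa IL-1β by immunoblot. The evidence is narrow and other laboratories' findings conflict, so compare both solvents yourself.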